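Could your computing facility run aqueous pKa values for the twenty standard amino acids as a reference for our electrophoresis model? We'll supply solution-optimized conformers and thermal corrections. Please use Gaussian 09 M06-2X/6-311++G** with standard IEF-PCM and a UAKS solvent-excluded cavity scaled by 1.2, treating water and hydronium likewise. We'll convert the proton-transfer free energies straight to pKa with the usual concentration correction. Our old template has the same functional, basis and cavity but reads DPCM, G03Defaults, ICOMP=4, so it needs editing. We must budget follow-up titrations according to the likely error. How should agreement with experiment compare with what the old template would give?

At first sight the edit should be harmless or helpful. IEF-PCM is the better formulation, and it approximately accounts for electron density outside the cavity, which DPCM needs an explicit correction such as ICOMP=4 to handle. The functional, basis, conformers and thermal corrections are shared, so they shouldn't create much difference between the runs.

But agreement with experiment also depends on how the cavity was calibrated. The united-atom radii are empirical, and that family was tuned to hydration energies using the older PCM machinery, including its charge compensation and nonelectrostatic terms. The radii therefore absorb that machinery's errors. Dropping G03Defaults changes the surface discretization and other defaults, and standard Gaussian 09 IEF-PCM omits nonelectrostatic terms. Keeping UAKS and 1.2 doesn't preserve the calibration.

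Would the differences cancel? The nonelectrostatic part should largely cancel across a proton transfer. The electrostatic part is less forgiving, because the reactions change the charges on ammonium groups, carboxylates and hydronium, each with a very large solvation energy. Just 1.36 kcal/mol makes one pKa unit, so a few percent change in ionic solvation can mean several units. Your direct conversion has no reference acid or fitted line to absorb that, and any hydronium error enters every value. The concentration correction is identical in both runs and can't repair it.

So I'd expect the edited template to agree worse with experiment than the old one, plausibly by several pKa units, with systematic offsets that differ between carboxyl and amino groups. I'm moderately confident of the direction and less sure of the size. I can't run the jobs from here, but I'd keep DPCM, G03Defaults and ICOMP=4 for the reference set. Before fixing the titration budget, run glycine, aspartate and lysine both ways against their tabulated values and use those errors to size it.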